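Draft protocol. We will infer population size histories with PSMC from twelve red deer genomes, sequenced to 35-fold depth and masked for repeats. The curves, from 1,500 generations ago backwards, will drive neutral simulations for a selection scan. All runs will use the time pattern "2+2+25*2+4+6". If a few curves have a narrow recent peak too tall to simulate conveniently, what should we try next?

Comments. Poor genotype calls would be most people's suspect, but this depth makes them unlikely.

Notice instead that one untested model structure serves every sample. Where a structure is unsuitable, the adjustable quantities compensate. In binding kinetics, omitting a protein's probable slow conversion to its binding form should similarly inflate a competitor's fitted binding rate.

Here the time pattern is imposed and population size compensates, so you could simulate booms that never happened. Splitting the first interval removes false peaks in some genomes but creates them in others, probably by leaving too few informative events per parameter. Splitting further may therefore not help.

1. Add the unsplit "4+25*2+4+6" and the finer "1+1+1+1+25*2+4+6" for every deer, changing nothing else.
2. Overlay each animal's three curves.
3. Simulate from whichever minimizes single-interval spikes, even if the choice differs among animals.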